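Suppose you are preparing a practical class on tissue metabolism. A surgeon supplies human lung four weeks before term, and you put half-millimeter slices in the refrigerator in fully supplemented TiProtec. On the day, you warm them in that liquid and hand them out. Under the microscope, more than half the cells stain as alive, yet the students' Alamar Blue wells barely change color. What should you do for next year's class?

These readings arise from different things: the stain reports intact membranes, while Alamar Blue needs active metabolism. In lung slices handled this way, TiProtec's iron chelators can spare the first and depress the second, about twofold at three weeks and fivefold at four. So leave out deferoxamine and LK 614 when storing beyond a fortnight. The evidence is narrow, so check with one donor's slices in both recipes, stored the full month and then warmed. Choose by metabolic signal, because the microscope will pass both.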